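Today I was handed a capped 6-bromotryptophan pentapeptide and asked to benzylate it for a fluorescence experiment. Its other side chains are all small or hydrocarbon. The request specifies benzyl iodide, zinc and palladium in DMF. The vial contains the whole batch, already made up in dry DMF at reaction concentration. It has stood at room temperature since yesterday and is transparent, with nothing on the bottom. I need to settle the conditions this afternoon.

A fairly nonpolar pentapeptide makes me think about solvent first. When one of these will not dissolve in DMF, the Negishi coupling tends to stall and lose bromine, and I would reach for DMF/DMSO between 3:1 and 3:2. But this batch has stayed in solution overnight at the concentration I will use. There is no solubility problem for DMSO to solve, so I will keep neat DMF.

I will stir the zinc in 2% HCl for about four minutes, rinse it quickly with water, ethanol, acetone and dry ether, and dry it under vacuum at 100 °C for an hour. It gets stored under argon and redried for 30 minutes before use, while I degas the peptide.

Then 4.4 equivalents of zinc and 10 mol% Pd(amphos)2Cl2 go under argon, followed by DMF, four equivalents of iodide and the peptide. I will purge for five minutes, seal, and stir hard at 40 °C for 24–48 hours. As usual, I will integrate product, bromide and debrominated peptide separately, purify by HPLC and confirm purity by NMR.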